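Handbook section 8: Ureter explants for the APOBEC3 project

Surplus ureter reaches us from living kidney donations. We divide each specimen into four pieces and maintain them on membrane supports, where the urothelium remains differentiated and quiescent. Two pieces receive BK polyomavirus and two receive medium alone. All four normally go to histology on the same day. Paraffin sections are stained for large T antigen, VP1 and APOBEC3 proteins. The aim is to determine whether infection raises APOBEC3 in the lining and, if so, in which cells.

1. **Schedule fixation for about day 21 after infection.** This choice matters most. Detectable APOBEC3 accompanies the late, cytopathic stage, when infected cells are pushed out of the surface. Schedules borrowed from dividing cultures end one to two weeks too soon.

2. **Hold that date even if infection is already established.** Day 14 tissue can be widely positive for both viral proteins yet almost negative for APOBEC3. Shedding is no reason to hurry, since plenty of infected cells remain at three weeks. Add a day 14 pair only when tissue is spare.

3. **Fix the mocks alongside.** They show what time in culture does by itself.

4. **Verify the stage before scoring.** Find nuclear inclusions, dissolving nuclei and departing VP1-positive cells within otherwise intact epithelium. The date alone cannot guarantee these.

5. **Co-label APOBEC3 with a viral protein at several levels.** Induction is focal, so one section can miss it.

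6. **Score infected cells, their virus-negative neighbours and distant cells separately against mock.** Most APOBEC3-positive cells lack viral proteins, so counting only infected cells understates the response.

7. **Run both an APOBEC3A/B/G antibody and an APOBEC3A-specific one.** The pair helps to narrow down the enzyme. Signal with only the first suggests APOBEC3B without proving it.

8. **Adjust for the next donor.** Viral proteins without extrusion or APOBEC3 probably mean a premature harvest, so go later if mocks stay healthy. Go earlier if the lining is largely destroyed. Accept a negative only with late-stage foci and a working positive staining control.

Day 21 is a working point supported by limited, qualitative evidence. Donor, dose and strain may shift it, which is why step 4 is compulsory. Do not apply it to proliferating cells, kidney cells or transcript assays. When reporting, remember that staining demonstrates neither mutagenesis nor that antigen-negative cells are uninfected.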